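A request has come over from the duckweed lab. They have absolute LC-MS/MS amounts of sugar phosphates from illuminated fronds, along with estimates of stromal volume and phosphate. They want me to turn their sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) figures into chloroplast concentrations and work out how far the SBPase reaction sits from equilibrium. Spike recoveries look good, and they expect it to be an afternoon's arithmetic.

Dividing by stromal volume would assign every detected molecule to the enzyme's substrate pool. That worries me, because half or more of the apparent SBP in cassava and maize can fail to label with ¹³CO₂. Spike recovery says nothing about a metabolically separate store or a perfect mimic. I don't know where duckweed falls, and another plant's correction won't tell me.

I'll ask for an hour's time course in ambient-level ¹³CO₂, with fronds kept at culture light and temperature and quenched while still lit. From isotopologues corrected for natural abundance, I'll see whether SBP ends up as heavily labelled as S7P and the other intermediates. If so, the arithmetic can go ahead. Weak labelling throughout would send me back to gas delivery and photosynthesis.

If only SBP falls short, I'll multiply both amounts by their own f, one minus the plateau's unlabelled fraction, treating whatever remains unlabelled as inactive. That makes the calculated ΔG less negative by RT ln(f_S7P/f_SBP). They'll get both values and that assumption. Until then, I'll only stand behind conclusions that don't need SBP.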